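Rat visceral fat collected six hours after lights-on responds to angiotensin II by lowering the mRNA for a fat-digesting enzyme. Fat collected at lights-on appears unresponsive in identical culture, probably because a signaling protein is then scarce. In general, uniform assay conditions don't cancel the state in which tissue enters them.

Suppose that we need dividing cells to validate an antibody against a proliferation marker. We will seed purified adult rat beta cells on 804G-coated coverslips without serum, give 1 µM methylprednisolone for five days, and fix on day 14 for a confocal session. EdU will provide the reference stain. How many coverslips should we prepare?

That number depends on how many cells respond, and hence on their state when first dosed. Culture age here corresponds to collection hour in the fat, although responsiveness isn't known to cycle back. Dosing would begin on day 9, so expect few positive cells and a poor test of the antibody.

For unknown reasons, these cells can stop proliferating in response to glucocorticoids by day 6 despite good viability. Extra coverslips won't restore the response, but early, sustained treatment keeps recruiting cells for two weeks.

1. Begin methylprednisolone or vehicle on day 1, and no later than day 3.
2. Renew medium and compound every three days until fixation.
3. Add 10 µM EdU on days 11–14.
4. Budget coverslips on roughly a fifth of treated cells being labeled, allowing for fewer carrying a short-lived marker.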